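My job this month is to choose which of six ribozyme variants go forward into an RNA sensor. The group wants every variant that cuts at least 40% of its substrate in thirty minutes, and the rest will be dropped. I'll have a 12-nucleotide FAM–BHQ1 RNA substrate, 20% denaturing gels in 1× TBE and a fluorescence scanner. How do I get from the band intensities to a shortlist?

The cutoff is an absolute fraction, so the shortlist depends on how I weight the intact band. Despite its quencher, an intact probe of this kind can be a little over half as bright as its product in a gel. Allowing for sevenfold quenching would make a variant that cuts half its substrate score about 20%, and I'd discard it. Making no allowance would score it around 60%, and would also lift some failing variants over the line. The ranking would be the same each time, so a sensible order won't reassure me.

I need the relative brightness under my own conditions, which takes these steps.

1. I'll assign bands by mobility, running active ribozyme beside inactive-ribozyme and no-ribozyme controls.
2. I'll follow one active variant in reaction buffer from time zero until cleavage stops increasing.
3. I'll load equal amounts of those samples and the six thirty-minute reactions, image without staining and subtract background.
4. I'll calculate f by dividing the last product intensity by the time-zero intact intensity. If the reaction stalls short of completion, I'll divide by the decrease in intact intensity instead. Provided detection is linear, that decrease and the new product represent the same molecules.
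5. For each variant, I'll take product intensity P and intact intensity S and calculate P/(P + f × S).
6. I'll confirm that P + f × S is roughly constant across lanes, and look at loading and detector saturation if it isn't.

I expect f to be a little under two, but that expectation rests on one probe and gel recipe, so I won't borrow the value. This is a workable correction, although it hasn't been shown to beat other ones. Variants that reach 0.40 with my measured factor will go on the shortlist.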